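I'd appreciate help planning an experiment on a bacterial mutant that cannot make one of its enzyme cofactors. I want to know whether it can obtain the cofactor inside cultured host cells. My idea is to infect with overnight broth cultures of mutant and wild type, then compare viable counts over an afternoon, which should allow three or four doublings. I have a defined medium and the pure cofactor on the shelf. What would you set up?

I would vary how you grow the inoculum, because that can determine the answer. Listeria mutants unable to make menaquinone look normal for hours in mouse macrophages after rich broth, but multiply poorly after menaquinone limitation. Stored cofactor is the probable explanation. Whether your organism behaves this way is unknown, so test it before crediting the host for three or four doublings.

1. Find a cofactor dose in your defined medium that permits mutant growth but clearly restricts it.
2. Grow both strains at that dose, at an ample dose, and in your usual broth.
3. Infect with the same number of viable bacteria from each culture, both with and without cofactor added to the host cells.
4. Measure multiplication from a count taken after entry, to keep invasion differences out of it.

Normal growth even after limitation would make host supply worth pursuing. Failure after ample cofactor, or a lack of rescue, means troubleshooting the medium, starvation injury, delivery or a missing intermediate. If just the limited mutant fails and added cofactor revives it, report that its requirement depends on previous supply.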